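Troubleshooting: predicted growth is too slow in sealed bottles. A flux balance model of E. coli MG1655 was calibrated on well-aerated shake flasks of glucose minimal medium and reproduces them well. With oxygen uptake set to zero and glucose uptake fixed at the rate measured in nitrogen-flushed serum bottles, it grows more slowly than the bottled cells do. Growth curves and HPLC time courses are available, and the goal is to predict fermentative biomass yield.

ATP maintenance fitted to culture data is a residual that absorbs whatever ATP the model thinks the cells make, including any overestimate from respiration. The total, J = NGAM + GAM × μ, combines non-growth-associated and growth-associated costs at growth rate μ. It reaches about 70 mmol/gDW/h in fast aerobic growth but stays near 20 anaerobically, almost regardless of μ. Keeping the flask values can therefore cut predicted growth by roughly a third to a half.

To replace them, gather anaerobic rates at several growth rates. Close oxygen uptake, fix measured growth and succinate secretion, and find the J at which minimum glucose uptake matches each measurement. Fit both slope and intercept against μ, allowing a flat line. Make the intercept the maintenance reaction's lower bound and the slope the biomass reaction's GAM. Change ATP, water, ADP, phosphate and protons together, preserving building-block ATP.

Findings differ between laboratories, so check the repaired model against acetate, ethanol and formate rates left out of the fit.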